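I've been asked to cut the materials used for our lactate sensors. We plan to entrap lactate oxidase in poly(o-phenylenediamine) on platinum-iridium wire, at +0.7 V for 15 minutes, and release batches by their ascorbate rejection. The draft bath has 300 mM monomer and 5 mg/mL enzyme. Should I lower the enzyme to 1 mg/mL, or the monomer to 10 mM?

One deposition has two jobs here, sealing the metal and capturing a catalyst, and our release test sees only the first. A film that grows until it insulates can finish sealing whether or not it has caught much along the way.

So a dilute bath might give me wires that pass on ascorbate and barely respond to lactate. I would report a saving while releasing poor sensors.

With glucose oxidase, active loading can depend strongly on monomer concentration, even though dilution raises the enzyme-to-monomer ratio. Going to 10 mM can cost about fiftyfold in sensitivity with blocking intact, whereas fivefold less enzyme at 300 mM can cost nothing. Laboratories disagree, and mine is a different enzyme, so this is only a suspicion.

I'll keep 300 mM and try 1 mg/mL first. I'll coat several wires with that, several with the draft bath, and several at 10 mM to check the direction. Each gets a lactate calibration toward saturation, and I'll accept the economy only if sensitivity and the ascorbate-to-lactate current ratio hold up.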